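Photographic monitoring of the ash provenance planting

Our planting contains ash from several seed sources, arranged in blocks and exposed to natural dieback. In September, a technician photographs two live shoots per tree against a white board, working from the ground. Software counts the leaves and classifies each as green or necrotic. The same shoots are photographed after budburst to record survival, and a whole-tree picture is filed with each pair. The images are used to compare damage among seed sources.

Sort the images by shoot type before averaging. Where a crown has died, the camera often captures vigorous collar sprouts, which can show little necrosis and seldom die by spring. A badly affected seed source could therefore receive an excellent score.

1. Trace each shoot to its origin in the whole-tree picture, because a close-up hides where it grew.
2. Assign shoots with more than 20 leaves to a provisional vigorous class. Verify crowded images by eye, since overlapping leaves can be missed.
3. Graph both outcomes against leaf number and origin within blocks and years. The pattern rests on sparse observations and may not apply to weak sprouts.
4. Compare seed sources using ordinary shoots, alongside crown dieback, so that trees without live branches still count.
5. Report each source's vigorous fraction, f. Pooled mortality equals (1 − f) × ordinary mortality + f × vigorous mortality, so differences in f alone can reorder the sources.
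6. Recalculate with all images to show how much the comparison depends on shoot type.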